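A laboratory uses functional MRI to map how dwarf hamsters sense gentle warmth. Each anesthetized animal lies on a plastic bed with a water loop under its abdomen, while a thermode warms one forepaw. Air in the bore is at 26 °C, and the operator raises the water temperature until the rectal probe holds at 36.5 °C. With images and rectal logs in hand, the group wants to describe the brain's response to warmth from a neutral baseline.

**1. Do the logs establish a neutral baseline?**

No. One small patch must replace the whole body's heat deficit. In mice, that contact can reach a noxious 44–47 °C while the back stays near 35 °C. Hamster values need measuring.

**2. Where should the group measure?**

Place fiber-optic probes, calibrated inside the magnet, between skin and bed, especially over the loop, and on the back. Read each separately once rectal temperature settles.

**3. What if contact exceeds about 39 °C?**

Enclose the animal in air near core temperature, turn the water down and measure again.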